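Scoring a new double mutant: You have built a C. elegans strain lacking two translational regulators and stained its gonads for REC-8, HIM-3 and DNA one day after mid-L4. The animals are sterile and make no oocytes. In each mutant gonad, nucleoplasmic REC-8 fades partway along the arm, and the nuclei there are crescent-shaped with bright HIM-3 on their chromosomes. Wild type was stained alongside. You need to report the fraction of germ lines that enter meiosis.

Score the slides you already have, using HIM-3 with REC-8 and DAPI.

A different stain is needed when REC-8 and nuclear shape point to entry but HIM-3 is missing. Losing RNA regulators can remove a marker's signal while the transition still occurs. This happens in gld-1 gls-1, where phospho-SUN-1 has to take the place of HIM-3. In your mutant, however, HIM-3 is bright just where REC-8 fades and crescents form. The three readouts agree, so another antibody is unnecessary.

Follow each arm from its distal tip and count it as positive when you reach the region where those three changes coincide. Residual REC-8 on chromosomes is normal. A negative arm would keep nucleoplasmic REC-8 along its whole length and have neither crescents nor HIM-3. Divide the positive arms by the total scored, and name the markers beside that fraction.

The lack of oocytes does not alter the score, since cells can begin meiosis without finishing it. State that these germ lines enter meiosis, and treat their later progress as a separate question.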